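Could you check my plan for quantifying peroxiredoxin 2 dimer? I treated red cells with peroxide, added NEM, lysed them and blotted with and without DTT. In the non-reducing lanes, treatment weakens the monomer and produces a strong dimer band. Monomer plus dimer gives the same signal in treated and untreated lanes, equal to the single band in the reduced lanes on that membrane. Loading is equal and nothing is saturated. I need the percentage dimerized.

A quick percentage would overstate dimer if oxidation had hidden monomer from the antibody. That is a concern when upper bands gain much less than the monomer loses, and it calls for reducing after separation on a diagonal gel. Your lane totals, however, are conserved and match the reduced samples, so the dimer accounts for the lost signal.

Go ahead with ordinary densitometry. Subtract background and calculate 100 × dimer/(dimer + monomer) for each non-reducing lane. Report this as the approximate percentage of subunits in disulfide-linked dimers, with its spread across biological replicates.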